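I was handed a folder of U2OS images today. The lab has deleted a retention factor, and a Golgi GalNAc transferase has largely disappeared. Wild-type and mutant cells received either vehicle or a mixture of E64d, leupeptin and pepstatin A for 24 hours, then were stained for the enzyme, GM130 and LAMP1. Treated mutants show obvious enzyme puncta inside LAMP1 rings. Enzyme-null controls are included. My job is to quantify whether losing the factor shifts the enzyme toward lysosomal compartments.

My first question is whether the treatment could have changed where the enzyme stopped. That would worry me after a night in bafilomycin A1, which disables the proton pump in the Golgi too and can apparently keep cargo from leaving. I could not then equate the site of accumulation with the usual destination.

These dishes got only protease inhibitors. They slow digestion after arrival and leave the pump working, so that concern does not apply. Ordinary colocalization will answer the question.

I'll set background from the enzyme-null cells, checking especially for stray antibody dots near the Golgi. I'll draw GM130 and LAMP1 masks without looking at the enzyme channel. For every cell, I'll divide the corrected signal in each mask by the whole-cell signal. Then I'll summarize by independent culture and compare genotypes within each treatment.

If treated mutants have a larger LAMP1-associated share than treated wild-type cells, I'll report a shift toward lysosomal compartments. Faint puncta in the vehicle group would fit that reading, because active proteases can destroy the epitope. I can start on the masks now.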